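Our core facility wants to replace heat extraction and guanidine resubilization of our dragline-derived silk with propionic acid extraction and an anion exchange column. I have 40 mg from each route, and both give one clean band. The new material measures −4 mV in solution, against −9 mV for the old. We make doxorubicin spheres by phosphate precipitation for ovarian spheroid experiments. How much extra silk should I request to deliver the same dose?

You may need less. The drug binds assembled spheres, and their charge ranking can be opposite to that of the dissolved proteins. Acid-extracted silk that bypasses guanidine can make spheres around twice as negative, with somewhere between one and a half and two times the loading. That expectation is preliminary and rests on a single protein, so base your request on the following work.

1. Compare the stocks by infrared spectroscopy or circular dichroism. For the latter, hold both near 1 mg/ml, since dilution increases disorder. Look for extra beta-sheet in the acid stock, which may disturb packing. Do this first, because finished spheres can conceal the difference. Nonprotein contaminants could also contribute without showing on your gel.

2. On the same day, add one volume of each stock, at equal concentration, to ten volumes of 2 M potassium phosphate at pH 8. More dilute silk gives smaller spheres, but do not count on it to even out charge.

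3. Wash the spheres, measure their zeta potential in 10 mM NaCl, and examine them by electron microscopy. This is the charge reading that matters. Provisionally favor the more negative, porous preparation.

4. Leave 1 mg of spheres overnight in 1 ml of aqueous doxorubicin at 25 µg/ml. Calculate loading as (initial concentration − supernatant concentration) × volume / sphere mass. Run net-neutral rhodamine B alongside. An advantage for doxorubicin alone points toward charge rather than just surface area, although hydrophobic binding probably contributes too.

5. If the acid stock loads better, use it unchanged. Should you need smaller, smooth particles, precipitate it with 20% ammonium sulfate, dissolve the pellet in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. Then repeat steps 2 to 4, since similar appearance does not establish similar charge or loading.

Divide your dose by the measured loading to get the sphere mass, and measure release separately before treating spheroids.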